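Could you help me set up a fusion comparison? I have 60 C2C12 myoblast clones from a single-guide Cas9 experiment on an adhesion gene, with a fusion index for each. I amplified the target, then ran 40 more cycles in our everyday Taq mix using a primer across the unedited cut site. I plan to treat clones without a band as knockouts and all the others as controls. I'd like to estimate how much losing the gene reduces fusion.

Secure the groups first. Small indels can give bands at 1.5 mM MgCl₂, putting knockouts among your controls and shrinking the effect.

1. On parental DNA and sequenced one-base mutants, try hotter annealing at 16–30 cycles. Success is inconsistent across labs, so verify it yourself.
2. In parallel, titrate magnesium closely around 0.8–1.0 mM with dNTPs fixed. The right concentration can reject indels through 40–45 cycles and still catch around 1% wild type.
3. Rescreen where parental DNA reliably amplifies and mutants don't.
4. Sequence the candidates, then compare confirmed frameshift knockouts with confirmed unedited clones.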